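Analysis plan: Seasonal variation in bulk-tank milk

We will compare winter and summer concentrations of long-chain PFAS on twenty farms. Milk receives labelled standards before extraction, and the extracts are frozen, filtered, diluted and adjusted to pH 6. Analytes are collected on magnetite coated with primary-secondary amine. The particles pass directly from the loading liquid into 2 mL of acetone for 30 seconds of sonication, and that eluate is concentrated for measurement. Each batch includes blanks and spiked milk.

We will quantify the eluate against its internal standards as usual. These particles can give falsely low results when an organic wash removes the PFAS ahead of the fraction being measured. Our procedure has no such wash, and the first solvent to follow loading is the one we analyse, so no additional fractions are needed.

Extracts will travel in fluoropolymer-free vials. We will accept batches with clean blanks and corrected recoveries of 70–120%, then estimate the seasonal change from paired log concentrations within farms, reporting a 95% confidence interval.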